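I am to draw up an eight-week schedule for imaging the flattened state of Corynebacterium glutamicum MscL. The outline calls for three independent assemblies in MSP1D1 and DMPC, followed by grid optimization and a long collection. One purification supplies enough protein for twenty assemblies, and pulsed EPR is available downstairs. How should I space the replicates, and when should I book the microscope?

Running out of protein would normally govern the calendar, but twenty assemblies per purification leaves plenty spare.

What bothers me is that every replicate inherits one assumption, that a lipid's effect in vesicles carries over to a disc. Enclosing a few molecules within a set area may change their packing and tension, and repetition cannot expose an error that all the repeats share. I could get three beautifully consistent batches of closed channel in DMPC and learn that only in week eight.

I know that bulk thickness points the wrong way for E. coli MscL in this scaffold. Short DMPC leaves it shut, while long, high-melting DSPC favors expansion, possibly through underfilled discs. For my channel that is only a lead, so the schedule needs a decision point.

I'll spend weeks one and two spin-labeling a moving helix and checking function. In weeks three and four I'll make three assemblies each with DSPC, DMPC and a DOPC control, near 1:1:80 protein:scaffold:lipid, using room-temperature incubation and overnight detergent removal at 4 °C. Week five is for DEER. I'll reserve week seven on the microscope, and confirm it only for a lipid that consistently departs further from the simulated closed distribution than the control.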